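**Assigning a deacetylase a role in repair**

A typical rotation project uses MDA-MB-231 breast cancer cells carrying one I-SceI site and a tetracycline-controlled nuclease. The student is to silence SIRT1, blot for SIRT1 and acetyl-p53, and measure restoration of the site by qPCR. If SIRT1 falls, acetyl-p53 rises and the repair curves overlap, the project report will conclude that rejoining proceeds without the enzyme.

Both blots describe the whole culture. In this system, a strong bulk knockdown can leave substantial SIRT1 chromatin immunoprecipitation (ChIP) signal at the break, where recruitment is only reduced or delayed. Overlapping curves therefore leave the requirement unresolved, and depletion has to be measured at the site. Start with these conditions.

Transfect 25 nM targeting or non-target siRNA on three consecutive days. On day four, give 1 µg/ml tetracycline for 4 hours. Harvest uninduced cells and cells 0, 4, 16, 24 and 48 hours after washout. The full series matters most, since one early sample confuses late arrival with absence.

Fix at room temperature in 0.5 mM disuccinimidyl glutarate for 30 minutes, then 1% formaldehyde for 10 minutes. Sonicate, blot a portion, and use the remainder for SIRT1 and H4K16ac ChIP near the cut. Normalize to input and align enzyme, substrate mark and repair by time.

The student should write "dispensable within assay sensitivity" only with clear recruitment in controls and none at any time after knockdown. Persistent recruitment calls for writing "unresolved" and trying a knockout or degron with the same ChIP series.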